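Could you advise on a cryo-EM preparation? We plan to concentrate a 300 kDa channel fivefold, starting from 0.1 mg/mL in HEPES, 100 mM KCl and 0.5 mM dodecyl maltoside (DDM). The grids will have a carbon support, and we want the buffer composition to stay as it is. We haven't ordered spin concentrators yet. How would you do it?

You need one filter to hold your protein while releasing a second component that forms sizeable aggregates. The printed rating can't tell you whether it will, because such aggregates may cross one product and collect above another with the same number.

Your second component is DDM. Pick any device that holds the channel and you could triple the free detergent, then blame the protein for poor contrast.

Retention depends on the device and starting concentration, and comparing the 70 kDa micelle with the cutoff won't predict it. Order 50 kDa polyethersulfone Vivaspins, which pass DDM essentially freely at your concentration. In 50 kDa cellulose Amicons or 30 kDa polyethersulfone, expect about 1.6 mM. Nobody has established why. First concentrate buffer alone fivefold and assay the feed, retentate and filtrate. All should be near 0.5 mM. Protein-bound DDM will stay with the channel regardless.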